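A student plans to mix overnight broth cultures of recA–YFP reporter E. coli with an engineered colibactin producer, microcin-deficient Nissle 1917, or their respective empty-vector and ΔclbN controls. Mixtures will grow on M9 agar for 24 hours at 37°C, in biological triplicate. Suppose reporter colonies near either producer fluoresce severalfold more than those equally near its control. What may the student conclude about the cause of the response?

The recA promoter is induced when RecA assembles on single-stranded DNA and promotes cleavage of the LexA repressor. Extra fluorescence therefore ordinarily reflects damaged DNA or stalled replication inside the reporter. The question is what else, differing between each producer and its control, could raise it.

One possibility is that producers lyse more often and spill their contents. Ordinary lysate, however, is mostly food: E. coli does not readily take up external DNA, and released proteins and metabolites are not general SOS inducers. Extra nutrients could alter growth and YFP accumulation modestly, but a severalfold rise would require extensive lysis and a large physiological effect. That is unlikely from growing producers, which carry the self-protection protein ClbS. Without a genotoxin, reporters should look much alike beside producers and controls.

Another possibility is a different antibacterial product or a peculiarity of one strain. Microcin deficiency removes the obvious candidate in Nissle, and other background products are shared with its ΔclbN control. The engineered pair provides the complementary test, since adding the pathway confers the activity while disrupting its biosynthesis in another background removes it. An unrelated artefact would have to track the pathway in both.

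The student may conclude that the response depends on the colibactin biosynthetic pathway and is most plausibly caused by colibactin damaging DNA in neighbouring reporters. The experiment does not identify the exact active molecule or DNA lesion, but those limits do not undermine the attribution.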